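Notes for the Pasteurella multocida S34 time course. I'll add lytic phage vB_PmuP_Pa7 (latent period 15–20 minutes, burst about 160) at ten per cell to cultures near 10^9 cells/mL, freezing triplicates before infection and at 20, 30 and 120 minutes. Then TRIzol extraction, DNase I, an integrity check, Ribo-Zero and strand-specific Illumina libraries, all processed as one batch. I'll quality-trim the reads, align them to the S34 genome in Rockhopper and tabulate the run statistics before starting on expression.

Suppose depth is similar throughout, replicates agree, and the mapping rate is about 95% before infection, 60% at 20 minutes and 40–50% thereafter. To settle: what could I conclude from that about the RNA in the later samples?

At first sight, a fall from 95% to 40–50% suggests degraded RNA, contamination or poor libraries in the later samples. However, the reference contains only S34. At ten phage per cell, nearly every cell should be infected, and by 20 minutes the first cycle is finishing. Phage transcripts could readily make up half of the rRNA-depleted RNA, and those reads would fail to align however good they were. A drop that begins with infection and repeats across replicates processed together fits this well.

I'll realign to the combined S34 and Pa7 genomes and tabulate host, phage and unassigned reads separately. If total mapping returns to about 95%, phage RNA explains the gap. Otherwise, I'll identify the remaining reads and review the integrity traces. Host RNA might also be degraded during infection, but proportions alone cannot measure that, and the 30 and 120 minute samples will reflect cells that have not yet lysed.

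The supported conclusion is that a smaller share of reads comes from the host, most likely because phage transcripts are abundant. These rates do not show that the RNA is poor.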